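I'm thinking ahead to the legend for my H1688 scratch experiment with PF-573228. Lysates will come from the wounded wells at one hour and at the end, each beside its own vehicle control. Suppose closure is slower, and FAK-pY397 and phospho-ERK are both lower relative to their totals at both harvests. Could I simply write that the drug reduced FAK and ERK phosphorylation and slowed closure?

Those bands would come straight from my assay's own cells, sampled early and late against matched controls. Trouble arises when someone assumes ERK's direction, since this drug raises phospho-ERK in subconfluent Caco-2 cells in serum, and results differ between labs. That calls for checking in one's own system, which these blots would already have done. With both signals down, the ordinary pathway prediction holds at the times sampled. I'll use the sentence as drafted and give the two harvest times.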